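A pharmacologist would naturally assume that a stronger stimulus gives a clearer test. However, while 10 mM lidocaine releases a peptide from mouse nerves through two ion channels, 30 mM recruits another mechanism, and nerves lacking both channels respond too.

Binding assays have a comparable weakness. A fragment of the protein Alix holds its partner at two sites, so a mutation that destroys one contact still leaves the pair attached, and appears harmless to binding. In each case, what survives conceals what was lost.

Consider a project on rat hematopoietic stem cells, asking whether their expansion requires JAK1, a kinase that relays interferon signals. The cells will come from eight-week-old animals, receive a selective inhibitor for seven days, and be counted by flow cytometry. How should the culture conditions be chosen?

The inhibitor breaks one contact, so to speak, while other inflammatory signals could provide the second. Conditions rich in those signals, like strong lidocaine, might make JAK1 seem expendable.

In mouse cultures, albumin-containing media such as SFEM promote differentiation and inflammatory cytokines, and can obscure interferon-linked dependencies even at high inhibitor doses, probably through compensation. For rats and JAK1, this is only a suspicion. First establish that the cells grow in albumin-free medium with 0.1% polyvinyl alcohol and release less cytokine there. Then divide each animal's cells between inhibitor and vehicle in both media, and count absolute stem cells. Masking should appear as a greater proportional loss in polyvinyl alcohol.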